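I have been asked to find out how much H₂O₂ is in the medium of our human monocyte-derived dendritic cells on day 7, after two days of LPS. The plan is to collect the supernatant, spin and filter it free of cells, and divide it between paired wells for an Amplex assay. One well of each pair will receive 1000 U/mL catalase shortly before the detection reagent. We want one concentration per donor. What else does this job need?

Catalase and dendritic cells in the same protocol make me stop for a moment. When these cells spend a week growing in that dose and mature with LPS, peroxide in the medium drops by about a third while their internal oxidant signal climbs by about 60%. To explain a phenotype in such cultures, I would need a cellular reading and groups given MitoQ or diphenyleneiodonium to suppress the oxidants.

But my catalase goes into supernatant that has already been filtered. The cells never meet the enzyme and cannot respond to it. Whatever signal disappears from the treated well reflects peroxide destroyed in that sample, which is exactly what I want from a blank.

That leaves ordinary assay work. I will make fresh H₂O₂ standards in matching medium, run the samples promptly, and subtract each catalase well from its untreated partner. Then I will convert the difference to a concentration using standards blanked in the same way. The paired Amplex wells answer the question, so I am going ahead as planned.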